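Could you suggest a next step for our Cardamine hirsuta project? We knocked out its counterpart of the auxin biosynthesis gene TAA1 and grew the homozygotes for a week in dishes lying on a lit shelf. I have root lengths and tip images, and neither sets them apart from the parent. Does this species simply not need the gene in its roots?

How severe a weak auxin defect looks can depend heavily on plate orientation and light history. Even Arabidopsis taa1 (wei8) has nearly normal root length under your conditions, yet loses direction and meristem integrity when grown upright in darkness and then light. That evidence comes mainly from one mutant in one laboratory, so treat Cardamine as a pilot.

Sow your knockout and its parent beside Arabidopsis wild type and wei8 on replicate plates of MS, 1% sucrose and 1% agar. Stratify and induce germination as usual. Most importantly, stand the plates vertically at 22°C for three days in darkness, then four in continuous light.

Photograph them undisturbed, and divide each root's downward distance from base to tip by its length. Lower values mean more wandering. Count degenerated meristems by confocal microscopy after propidium iodide staining.

If wei8 looks healthy, adjust orientation and lighting until the controls separate. Confirm any Cardamine defect by auxin measurement or rescue. Normal roots would remain inconclusive, because this species may respond differently.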